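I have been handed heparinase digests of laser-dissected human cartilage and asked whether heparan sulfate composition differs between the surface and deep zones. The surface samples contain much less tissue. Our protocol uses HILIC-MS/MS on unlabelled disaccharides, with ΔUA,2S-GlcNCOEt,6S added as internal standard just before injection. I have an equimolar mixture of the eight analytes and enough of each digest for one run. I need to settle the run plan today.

My instinct is to worry about the fragile trisulfated species, but unequal inputs raise an earlier question. Any background from the fixed spike will count for more in the surface samples. It would most likely land on ΔUA,2S-GlcNAc,6S, the closest match to the standard, and could pass for a zonal difference. That analyte might need around ten times more material than the others. The evidence is slight, so I need my own limits.

Before using any digest or strong calibrant, I will run solvent and replicate spike-only blanks, extracting all eight analytes. I will vary the spike to see whether background follows it, then use the lowest concentration that gives precise areas throughout.

I will fit the analyte-to-standard area ratio against amount, with several points across 0.025 to 0.25 pmol. Taking s as that ratio's standard deviation in spiked blanks, I get detection and quantification limits of 3.3s/slope and 10s/slope, which I will verify with low replicates. I will subtract the blank ratio from samples and calibrants, and mark anything indistinguishable from it as not detected.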